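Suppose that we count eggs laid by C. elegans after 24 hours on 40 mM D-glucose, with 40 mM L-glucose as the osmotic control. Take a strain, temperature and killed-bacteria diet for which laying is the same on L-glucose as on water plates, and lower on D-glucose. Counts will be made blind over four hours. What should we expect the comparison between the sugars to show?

An analogue is serving as the baseline, so we must ask whether it moves the outcome too. If it does, the shared response disappears from the comparison. This happens with a neuronal insulin reporter, which both glucoses lower although sorbitol does not, making a true glucose effect look osmotic.

Such masking requires L-glucose to affect the particular readout, and its activity varies among phenotypes. Under the stated conditions it matches water, so subtracting it takes nothing away. It also imposes the same osmolarity as D-glucose without reducing laying.

Expect fewer eggs on D-glucose, by about the same margin as against water. Use L-glucose as planned, report the difference with its confidence interval, and read it as evidence against an osmotic explanation.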